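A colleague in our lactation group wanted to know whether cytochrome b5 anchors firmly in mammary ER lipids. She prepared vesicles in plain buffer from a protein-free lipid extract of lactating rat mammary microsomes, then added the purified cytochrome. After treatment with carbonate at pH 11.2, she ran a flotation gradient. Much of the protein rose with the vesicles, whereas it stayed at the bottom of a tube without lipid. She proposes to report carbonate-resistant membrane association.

Her reading is sound. Carbonate does overstate membrane association in native organelles from lactating gland, whose interiors are crowded with aggregated casein. In those preparations, some luminal protein survives extraction and travels upward with the membranes. The remedy there is to open the organelles with saponin in a buffer that breaks up casein micelles.

These vesicles, however, were formed from protein-free lipid and enclose only buffer. They have no casein to disperse, and the single protein in the experiment was supplied from outside after they had closed. There is therefore no luminal cargo to be mistaken for bound protein, and adding saponin and Tween 20 would only introduce detergents into a clean binding assay. Her tube without lipid also shows that the cytochrome does not reach the upper fractions by itself.

She should keep the carbonate treatment, quantify the floating share against the input, and repeat with independent vesicle batches as she normally would. The result can be reported in the words she proposed.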